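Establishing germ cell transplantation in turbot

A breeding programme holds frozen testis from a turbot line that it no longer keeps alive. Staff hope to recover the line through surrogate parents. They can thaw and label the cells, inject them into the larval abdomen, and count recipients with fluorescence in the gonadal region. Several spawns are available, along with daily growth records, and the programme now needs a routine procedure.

The first task is to identify a receptive larval stage. Choosing the smallest injectable fish for their immature immunity is unreliable, as another flatfish illustrates. Senegalese sole are best injected at the onset of metamorphosis, at about 5.2 mm and ten days after hatching at 22 °C. Roughly a quarter then incorporate donor cells, whereas distinctly younger or older recipients do so less than half as often. The gonad may be receptive only briefly, although this explanation is unproven.

The sole timetable rests on limited evidence and cannot be assumed for turbot. Establish the timing with replaceable donor cells:

1. Divide each of several spawns into groups for injection before metamorphosis, at its onset, later in its course and after it.
2. Record age, length and temperature, keeping cell preparation and dose constant.
3. Maintain uninjected siblings for each group to reveal natural mortality and autofluorescence.
4. Three weeks after each injection, divide the number of positive larvae by the number examined, and record survival separately.

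Commit the irreplaceable tissue only when a stage performs well across spawns.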